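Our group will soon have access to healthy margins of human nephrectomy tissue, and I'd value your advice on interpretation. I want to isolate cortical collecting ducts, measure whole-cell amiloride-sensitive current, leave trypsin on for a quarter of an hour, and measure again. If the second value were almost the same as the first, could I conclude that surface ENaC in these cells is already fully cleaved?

Those two readings wouldn't establish that, because a response could come and go between them. In mouse distal tubules, currents that respond to 20 µg/ml trypsin usually peak within 3–5 minutes and then fall. Mouse late connecting tubule and initial collecting duct currents also increase without enzyme. Human tissue may behave differently, so check for both effects.

Record a few cells with trypsin and a few with a mock exchange for 10–15 minutes. Switch 4 µM amiloride in and out throughout, and overlay the amiloride-sensitive currents.

If you see a transient response, choose one early reading time near its peak for all cells. Divide the current then by the current one minute before the exchange. If mock cells drift, subtract their mean ratio at that time from each treated ratio. If you get a lasting plateau and flat mocks, plateau divided by baseline is enough.

Treated and mock traces that overlap throughout would support there being little ENaC left for trypsin to activate. Use your first specimens to obtain those full time courses.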